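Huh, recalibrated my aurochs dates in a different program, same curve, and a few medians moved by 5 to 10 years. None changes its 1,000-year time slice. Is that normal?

Yes, that's normal. Programs differ slightly in how they interpolate the curve, bin the probabilities and round the output, so medians can move by 5 to 10 years with identical inputs. That's well within the usual calibrated uncertainty, and since no date changes slice, there's nothing to rerun.

I'll use one program for the whole set, note its version and the curve, and report the 95.4% ranges with medians rounded to the nearest ten years. Keeping the lab codes, raw radiocarbon ages and errors alongside them will make recalibration easy when the next curve comes out.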